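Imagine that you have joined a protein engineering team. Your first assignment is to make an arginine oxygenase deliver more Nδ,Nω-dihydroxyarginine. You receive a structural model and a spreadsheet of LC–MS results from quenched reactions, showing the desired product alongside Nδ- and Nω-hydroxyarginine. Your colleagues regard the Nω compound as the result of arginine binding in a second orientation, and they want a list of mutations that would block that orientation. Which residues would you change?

Before you pick any, ask whether that second orientation exists. Dihydroxyarginine can turn back into monohydroxyarginine with no protein present. If your enzyme hydroxylates Nδ and then Nω, and the Nδ hydroxyl is later lost, you are left with the Nω compound. You could spend months mutating an enzyme that was already selective. And the usual control without enzyme will look clean, because it never held any product.

So make a new reaction, quench it, remove the protein and add an internal standard. Measure it straight away, telling the isomers apart with MS/MS fragments checked against standards. Now let the tube sit at room temperature. Measure it later today, tomorrow and in a week. Does Nω go up as the dihydroxy compound goes down? Then at least some of it comes from decomposition, and your spreadsheet may understate what the enzyme makes. Work on prompt product recovery first.

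This explanation has only narrow support, and slow decay would not exclude direct attack at Nω. If that isomer appears before any dihydroxy product forms, your colleagues have a case.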